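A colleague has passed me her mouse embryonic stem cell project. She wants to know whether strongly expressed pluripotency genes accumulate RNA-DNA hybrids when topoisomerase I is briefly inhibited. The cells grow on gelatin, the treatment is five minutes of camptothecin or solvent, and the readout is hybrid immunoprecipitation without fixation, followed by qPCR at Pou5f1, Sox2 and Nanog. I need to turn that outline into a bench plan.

What state will the DNA be in when detergent reaches it? If camptothecin is still present, many Top1 molecules will be midway through cutting and rejoining. Denaturing them makes those cuts permanent, and neighboring hybrids seem to slip apart during purification. Solvent controls carry few such cuts. I could end up calling Nanog unresponsive purely because I harvested too quickly.

The drug is reversible, so the essential move is to give living cells about 15 minutes without it.

I'll draw off the treatment, rinse with prewarmed PBS, and leave the colonies in fresh medium at 37°C for that quarter hour. Then I'll remove the medium and scrape into SDS/proteinase K at room temperature. Gentle enzymatic detachment, washing and pelleting could fill the same interval, but either way I'll stagger the plates so their timing matches, and record it beside the pulse length.

Each extract gets a hybrid-containing spike-in ahead of the antibody. With N = locus percent input / spike-in percent input, induction is N(drug) / N(solvent). This correction is blind to extraction losses, as is an RNase H control.

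I'm borrowing the timing from a few loci in human cancer cells, and the nick explanation is unproven, so a pilot comes first:

- I'll compare zero and 15 minutes of recovery, looking for stronger induction in the latter.
- I'll follow resealing on sister plates by lysing in 1% SDS with no protease, sonicating, and precipitating on ice with 0.1 volume of 2.5 M KCl. qPCR of the washed, deproteinized pellet reports protein-linked DNA at my genes. Should enrichment linger, I'll test more intervals and adopt the earliest near baseline.
- I'll fix cells expressing inactive RNase H1 directly after the pulse and immunoprecipitate that protein. This R-ChIP tells me whether the gains existed before washout, and it is the readout to use if she needs exact timing.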